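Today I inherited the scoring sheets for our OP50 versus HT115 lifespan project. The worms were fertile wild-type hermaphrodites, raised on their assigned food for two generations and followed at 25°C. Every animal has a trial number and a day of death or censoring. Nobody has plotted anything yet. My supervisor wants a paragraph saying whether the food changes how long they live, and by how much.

Before I open the data, I must record the generalized Wilcoxon test as my primary analysis. At this temperature, *E. coli* foods mostly affect deaths before about day 10 of adulthood. Worms that survive that period on OP50 can last just as long as the others. My habitual logrank test weights all death times equally, so the late deaths could hide a gain of around 15% in mean lifespan.

In R, I will run `survdiff(Surv(day, dead) ~ food + strata(trial), data = sheets, rho = 1)`, which weights each death time by pooled survival. I will also report logrank, using `rho = 0`, and keep my primary test whichever p-value is smaller.

To answer "by how much", I need the Kaplan-Meier mean difference with its confidence interval, plus the ages at 75% mortality. I cannot turn a logrank p-value or one hazard ratio into a ceiling on that difference.

Finally, I will plot log daily mortality against age. If an early gap closes later and recurs across trials, my paragraph will say "reduced early mortality", without claiming slower aging.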